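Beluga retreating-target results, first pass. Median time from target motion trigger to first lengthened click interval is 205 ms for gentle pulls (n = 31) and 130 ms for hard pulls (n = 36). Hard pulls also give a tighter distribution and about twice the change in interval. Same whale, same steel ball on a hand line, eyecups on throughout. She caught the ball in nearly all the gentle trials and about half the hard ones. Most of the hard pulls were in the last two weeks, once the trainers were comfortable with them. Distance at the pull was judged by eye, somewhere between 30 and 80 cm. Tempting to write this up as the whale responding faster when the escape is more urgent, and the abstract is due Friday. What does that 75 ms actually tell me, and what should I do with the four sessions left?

The 75 ms tells you that a response is detectable sooner after hard pulls, but it doesn't yet show urgency. Most likely, a hard pull takes up slack and moves the ball a noticeable distance sooner. A motion sensor can fire while the line is only tightening and rotating the ball, which barely changes her echo. A doubled interval change also crosses your threshold earlier, and both effects would tighten the distribution. Practice and pull distance could contribute too.

Before Friday, re-time trials from when the ball starts moving away, using echoes or video if you have them, and estimate response onset with a change-point fit. With echoes, use the first slope change in the ball's range for both groups, since gentle pulls may never outrun her and reverse it. If the gap disappears when you time from a fixed displacement, say 2 cm, target motion is enough to explain it. Also compare early and late gentle pulls, since faster late ones would suggest learning.

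Use all four sessions for gentle and hard pulls in equal numbers and shuffled order, with a few no-pull trials. Keep one puller, a taut line and a marker at 50 cm. Time the ball from echoes on an acoustic tag or synchronised video, and use an accelerometer for pull strength. Analyse these separately, as they're your cleanest comparison, though a small difference may remain unresolved.

For the abstract, you could say, "In one beluga, hard pulls were followed by larger and earlier detectable changes in click interval (median 130 versus 205 ms from the motion trigger), although these times may include line tightening, and pull strength was partly confounded with session order."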